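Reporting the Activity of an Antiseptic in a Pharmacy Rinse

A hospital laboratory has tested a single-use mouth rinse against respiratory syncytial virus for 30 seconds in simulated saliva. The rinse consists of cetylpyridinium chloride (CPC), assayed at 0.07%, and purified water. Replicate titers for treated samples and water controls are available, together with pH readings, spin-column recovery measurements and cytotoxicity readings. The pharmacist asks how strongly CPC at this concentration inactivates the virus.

Data of this kind are produced by mixing virus with a soil load and the test liquid, separating the two after a set time, and titrating the surviving virus on cells. The result reflects everything in the bottle. When a rinse includes an ingredient that inhibits its active, as benzoate inhibits CPC, it can greatly understate that active's potency. Here the bottle holds only CPC and water. The product test is already a test of the active alone, and the ordinary calculation answers the question.

1. Confirm from the records that exposure ended promptly at 30 seconds and that controls passed through the same columns as treated samples.

2. Examine recovery. Virus lost during processing lowers the control titer and narrows the range over which inactivation can be measured.

3. Use the cytotoxicity readings to identify the least diluted sample in which infection can be scored. This sets the detection limit.

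4. For each replicate, calculate log10(control titer / treated titer). Report the mean and spread when survivors are countable. Where no virus is detected, substitute the detection limit for the treated titer and present the reduction as a lower bound.

5. Compare the result with the required standard, commonly 4 log10 for virucidal activity. If the measurable range is narrower than that, the assay cannot demonstrate a pass.

The laboratory can report the value directly as the activity of 0.07% aqueous CPC, stating the virus strain, mixing ratio, soil load, pH and contact time. There are no excipients to add back, so further comparison groups are unnecessary. The finding describes inactivation in vitro, and any claim about how long the effect lasts in a patient's mouth would require clinical testing.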